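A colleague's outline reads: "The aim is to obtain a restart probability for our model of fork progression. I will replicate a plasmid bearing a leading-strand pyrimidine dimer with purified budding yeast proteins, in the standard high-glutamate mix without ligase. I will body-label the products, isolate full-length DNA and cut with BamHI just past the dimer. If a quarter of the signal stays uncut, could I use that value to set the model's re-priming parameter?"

Review: That quarter would overstate the re-primed DNA, and the model would inherit the error. In this system, some lagging-strand daughters survive BamHI cutting 20 nt past the lesion, and their label lands in the same band.

Please resolve the survivors on a native gel with a denaturing second dimension. Re-primed daughters give a stalled strand and a restart strand, while the contaminants give Okazaki fragments. Verify that the first two vanish on undamaged template and, separately, without Mcm10. Base the parameter on the restart strands, allowing for their length, since longer strands carry more label.

If Okazaki fragments prevent clean quantification, use a template with sites spanning about 20 to 85 nt. Digest with 1 μL each of BamHI, PmlI and AgeI-HF in 1X CutSmart for 1 h at 37°C. Together these remove nearly all the lagging-strand material while leaving restart strands. Molecules whose gaps stop before the last site will be cut as well, so enter the resulting value in the model as a lower bound.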